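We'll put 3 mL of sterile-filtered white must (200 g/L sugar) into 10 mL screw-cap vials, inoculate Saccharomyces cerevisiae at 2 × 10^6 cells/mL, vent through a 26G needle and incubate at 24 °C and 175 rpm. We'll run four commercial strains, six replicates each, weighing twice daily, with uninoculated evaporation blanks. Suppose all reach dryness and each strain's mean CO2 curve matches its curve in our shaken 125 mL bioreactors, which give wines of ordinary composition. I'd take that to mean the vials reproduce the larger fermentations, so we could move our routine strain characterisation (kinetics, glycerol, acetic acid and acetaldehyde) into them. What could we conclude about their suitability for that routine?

Matching CO2 curves and dryness would be good evidence for the kinetics, so let's see whether anything in the vial could change the wine while leaving those curves alone. Three millilitres holds 0.6 g of sugar, giving nearly 0.3 g of CO2, which is easily followed on an analytical balance. Your blanks cover background evaporation. They miss stripping by the outgoing gas, and acetaldehyde is volatile, but each millilitre of must makes the same amount of gas at either scale, so I wouldn't expect much difference from that.

Then there's the space above the liquid. Seven millilitres of air contains about 2 mg of oxygen, or over 600 mg per litre of must, when a deliberate winemaking addition is around 10 mg/L. Much of it will be flushed out by the roughly 160 mL of CO2, but until then the shaking that keeps the yeast suspended is also aerating a very shallow liquid.

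Does the needle protect you afterwards? While gas is flowing out briskly, it largely should. But it's an open tube, and as fermentation fades, air can diffuse back in. With a bore of about 0.25 mm and a length of a centimetre or two, I get something like a milligram of oxygen a day at full gradient. That's a lot for 3 mL of wine full of live yeast, and it arrives just as you're waiting for the weight to settle.

Given oxygen, yeast can oxidise ethanol to acetaldehyde, and the altered redox balance can shift acetic acid and glycerol too. Would the curves reveal that? Early aeration might show as faster fermentation, but late oxidation would be almost invisible. Converting just 0.1% of your ethanol gives about 90 mg/L of acetaldehyde, enough to swamp strain differences. Faster strains would also sit exposed longer if you harvest together, so even the ranking could change.

So you could conclude that the vials reproduce kinetics for these strains in this must, while composition remains unvalidated, with inflated acetaldehyde the main risk, though labs' results differ on whether small shaken vials actually raise it. Move the kinetics over, but keep the three metabolites in the bioreactors until you've compared them directly in both formats, sampling each strain promptly as it reaches dryness.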